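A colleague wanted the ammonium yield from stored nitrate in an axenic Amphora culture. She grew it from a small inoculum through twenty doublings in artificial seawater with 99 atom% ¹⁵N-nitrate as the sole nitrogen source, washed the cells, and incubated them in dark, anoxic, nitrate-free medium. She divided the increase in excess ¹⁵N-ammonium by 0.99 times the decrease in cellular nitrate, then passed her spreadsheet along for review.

Start by establishing where the nitrate inside the cells came from, because that decides whether 0.99 belongs in the denominator. Here it all came from the tracer. Twenty doublings dilute the inoculum's contribution about a millionfold, and the medium offered no other nitrogen source.

Trouble occurs when cells raised on ordinary nitrate are briefly starved and reloaded. Leftover nitrate can then make up about half the store, and its unlabeled products appear as a hole in the budget. Such experiments require measuring the store's starting ¹⁵N fraction and dividing labeled products by it. Her cells had no such leftover pool, and the incubation medium supplied no nitrate to dilute the label later.

Her calculation is right as written, and it needs no additional isotope assay of the store. She should report the yield with its variation among replicates, after the routine checks that ammonium rose as nitrate fell and that recovery is not significantly over 100%. If a substantial share remains unexplained, she can proceed to nitrite, gas, and other possible fates.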